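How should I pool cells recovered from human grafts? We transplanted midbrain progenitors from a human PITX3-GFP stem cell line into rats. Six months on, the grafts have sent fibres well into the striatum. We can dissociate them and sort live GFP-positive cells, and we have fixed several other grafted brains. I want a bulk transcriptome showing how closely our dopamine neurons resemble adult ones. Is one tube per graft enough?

A sorted pool is produced by two filters: which cells turn on the reporter, and which survive being pulled from tissue. In adult mouse midbrain, Pitx3-eGFP includes neurons low in dopamine transporter, roughly half of them non-dopaminergic. Isolation can take this group from about one labelled cell in ten to a majority, perhaps because neurons with long axons die more readily. The evidence is thin and may not carry over to grafts, but a similar shift would make good dopamine neurons look poorly differentiated.

Check before you pool. In your fixed grafts, count GFP, TH and SLC6A3 overlap to find t, the transporter-low fraction of green cells. Index-sort and sequence single cells to find the corresponding sorted fraction, s. Relative recovery is [s/(1−s)]/[t/(1−t)], and values above one mean that isolation favours that group.

Then define dopamine neurons by more than GFP. For each graft, sum counts from clusters co-expressing TH, SLC18A2 and SLC6A3, and analyse TH-positive, transporter-low clusters separately. If you need a representative overall profile, weight the subtypes by their abundance in sections.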